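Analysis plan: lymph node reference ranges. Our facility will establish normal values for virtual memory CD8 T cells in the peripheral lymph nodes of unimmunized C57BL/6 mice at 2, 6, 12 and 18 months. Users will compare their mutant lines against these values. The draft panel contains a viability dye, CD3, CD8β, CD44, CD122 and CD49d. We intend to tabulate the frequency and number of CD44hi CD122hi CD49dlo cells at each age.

The draft panel has no Ly49 stain, so it cannot distinguish virtual memory cells (TVM) from the Ly49+ CD8 regulatory T cells that share their gate. In spleen, these Tregs peak around 10–12 months and appear not to need T-bet, whereas TVM need it and keep accumulating. A pooled reference range would therefore carry a different error for each age and mutant line.

We will add anti-Ly49C/F/I/H (clone 14B11) in its own channel, with naive CD8 cells as the negative reference and NK cells as the positive reference. For every animal, we will measure f, the Ly49+ fraction of the gate, and calculate TVM frequency as gate frequency × (1 − f). The tables will list frequencies and counts for both fractions, and users must split their own samples likewise.

The supporting evidence comes from spleen, and laboratories report mixed results. Before adopting these ranges, users should check that Helios is strongly enriched in their Ly49+ lymph node cells and compare f with that in matched spleens.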